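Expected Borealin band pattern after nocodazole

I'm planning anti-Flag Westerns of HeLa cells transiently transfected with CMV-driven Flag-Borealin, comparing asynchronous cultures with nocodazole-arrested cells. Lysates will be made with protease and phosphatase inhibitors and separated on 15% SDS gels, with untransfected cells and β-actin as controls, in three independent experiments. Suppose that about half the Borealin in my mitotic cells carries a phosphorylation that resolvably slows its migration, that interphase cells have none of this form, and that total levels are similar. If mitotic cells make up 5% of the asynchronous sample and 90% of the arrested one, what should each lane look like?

Let's start with what the antibody sees. Anti-Flag reports the tagged protein whether or not it is phosphorylated, so each band reflects that form's share of the Flag-Borealin in the lysate. We multiply the mitotic fraction by the half that shifts, giving 0.05 × 0.5 = 2.5% in the asynchronous sample and 0.9 × 0.5 = 45% after arrest.

Could the tag or CMV-driven expression create a shift that native Borealin never undergoes? The tag adds the same small mass in both lanes, so it cannot by itself generate a mitosis-specific second band. Overexpression would more plausibly dilute the modified fraction by outstripping Borealin's partners, and we have already taken that fraction to be half. This matters for extending the result to endogenous protein, but it doesn't change our prediction.

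Could a cross-reacting protein mimic the upper band? It would also appear in untransfected cells, ideally treated with nocodazole too. Without any mitotic modification, we would simply see the same single specific band in both transfected lanes.

So we expect the asynchronous lane to show one strong band in the mid-30 kDa region, with a very faint or invisible band just above it. The nocodazole lane should show a nearly equal doublet, about 55% lower and 45% upper. The upper band is enriched about 18-fold, while the lower falls to a little over half its asynchronous intensity and the summed signal stays similar. Untransfected cells should show neither band, and β-actin should be even throughout.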